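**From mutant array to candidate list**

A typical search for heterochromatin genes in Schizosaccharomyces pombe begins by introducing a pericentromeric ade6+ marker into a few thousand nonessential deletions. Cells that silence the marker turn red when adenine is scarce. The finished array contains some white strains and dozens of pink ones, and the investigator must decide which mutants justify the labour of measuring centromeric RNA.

Base this decision on colony size on agar containing no adenine. Divide the whole array into strong, intermediate, marginal and wild-type growth, and retain the first two groups without any colour condition or allowance for pinks. Both readouts detect severe defects, but intermediate growth yields known silencing genes at about four times the rate of intermediate colour. Ranking by pigment therefore mostly adds work. Because this rule has a narrow evidence base, check the fraction of known genes in each class, and confirm candidates by measuring native transcripts.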